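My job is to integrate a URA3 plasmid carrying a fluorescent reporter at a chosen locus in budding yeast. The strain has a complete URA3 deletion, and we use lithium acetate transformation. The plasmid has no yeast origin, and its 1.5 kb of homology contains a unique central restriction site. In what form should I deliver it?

Integration at the marker's own locus is the obvious worry, but the complete deletion leaves nothing there to pair with.

Opening the plasmid first would mean sending exposed ends through delivery. That is a bad bargain only where losses on the way outweigh the stimulus to recombination. It is probably why pre-cut donor gives about a third as many colonies in electroporated human fibrosarcoma cells as donor cleaved after entry.

But this is budding yeast, where a cut made beforehand within the homology is well established to raise integration greatly and direct it to the matching locus. The balance is already known to favour cutting.

I will digest about a microgram to completion at the unique site, transform as usual, select without uracil, and confirm both junctions by colony PCR.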